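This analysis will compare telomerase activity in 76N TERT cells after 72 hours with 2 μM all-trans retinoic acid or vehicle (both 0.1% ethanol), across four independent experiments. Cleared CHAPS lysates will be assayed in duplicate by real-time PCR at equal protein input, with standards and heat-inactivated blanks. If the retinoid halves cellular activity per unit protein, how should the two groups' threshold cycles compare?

Within the linear range of the standards, the amount of extended primer entering PCR is proportional to telomerase activity. At equal protein input, halving that activity therefore halves the starting template, and one extra doubling is needed to reach threshold. The ethanol is the same in both groups, so it cannot account for a shift. Duplicates will be averaged and treatments compared within each of the four experiments, using samples that amplify well ahead of their heat-inactivated blanks. Slightly imperfect amplification matters little, since 90% efficiency gives a delay of roughly 1.1 cycles. The retinoid-treated lysates should have threshold cycles about one cycle higher than the vehicle controls.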